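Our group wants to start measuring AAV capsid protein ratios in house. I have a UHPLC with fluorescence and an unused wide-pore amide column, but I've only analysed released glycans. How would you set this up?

Your equipment should suit this well. I'd inject intact AAV and measure native fluorescence, with excitation at 280 nm and emission near 350 nm. The capsids dissociate in the acidic, acetonitrile-rich mobile phase, so you need no labelling or digestion.

Flush out the glycan buffer with water and condition the new column as the manufacturer directs. Use 0.1% difluoroacetic acid in water as A and in acetonitrile as B. TFA at 0.1% also works if you don't expect to add MS. For a 2.1 × 150 mm column, start at 25 °C and 0.1 mL/min. Load at 85% B, step to 64.5% and hold for about seven minutes, then run to 58.5% over 21 minutes. Wash at 20% B for three minutes and re-equilibrate for about ten column volumes, both at 0.2 mL/min. With TFA, or if peaks elute too early, scout from 75% B and narrow the gradient once you've found them.

Heat weakens retention and can make VP1 and VP2 overlap, notably in AAV2, so VP1 reads low even with three visible peaks. The best temperature may differ with your serotype and column, so run one sample at 25, 45 and 60 °C and choose by that pair's resolution, checking recovery too.

Inject about 1 µL of neat sample, aiming initially for around 10¹⁰ capsids. Larger aqueous injections can cause breakthrough, while standing in acetonitrile risks precipitation. For dilute samples, stack several small injections at starting conditions before running the gradient. New columns adsorb some protein, so inject spare material until areas stabilise, then check carryover with a blank.

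Expect the large VP3 peak first, usually followed by VP1 and then VP2. Confirm this for each serotype by MS or by running collected fractions on a gel, since the minor peaks are easily swapped and modified forms add shoulders.

Area percentages with fixed integration rules are enough for trending. For molar ratios, divide each area by that protein's tryptophan count and normalise to 60 subunits. This is approximate, and real lots often depart from the textbook 5:5:50.

Before reporting, check linearity over a fivefold load range and precision over three days, and freeze single-use control aliquots. Compare one lot by CE-SDS too, which is also the better routine choice if your serotype won't resolve.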